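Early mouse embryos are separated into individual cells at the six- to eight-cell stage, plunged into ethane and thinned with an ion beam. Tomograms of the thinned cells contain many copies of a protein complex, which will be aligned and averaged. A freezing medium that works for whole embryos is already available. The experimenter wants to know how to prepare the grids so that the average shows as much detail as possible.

Image contrast comes from the difference in electron scattering between protein and its surroundings. Cryoprotectant narrows that difference, making alignment less accurate and the average blurrier. Contrast therefore favours the smallest possible dose.

Freezing sets the lower bound, because water must solidify before crystals grow. Smaller objects cool faster, so a 35 µm blastomere needs less protection than an 80 µm embryo.

Above this bound, an adequate dose and an excessive one both give vitreous ice. Accepting the first clean condition thus cannot locate the optimum. Instead, reduce the concentration until crystals appear, then return to the last reliable level.

For these blastomeres, that level is 2.33% DMSO plus 2.33% ethylene glycol, against 7.5% of each for whole embryos. Stopping at 1.75% leaves vitrification incomplete. Equilibrate in KSOM with 1.75% of each for three minutes and 2.33% for three more, then blot and plunge with the cells well apart.

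Cooling also depends on the apparatus, so bracket this value on another plunger. Larger cells, including zygotes, need their own titration.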